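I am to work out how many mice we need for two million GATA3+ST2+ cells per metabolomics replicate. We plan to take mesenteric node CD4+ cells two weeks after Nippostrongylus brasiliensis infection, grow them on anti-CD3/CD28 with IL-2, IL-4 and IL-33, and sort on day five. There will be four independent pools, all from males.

My estimate rests on yield per mouse, and that comes from a recipe that restarts cells already under way. A stimulus suited to the first stage of differentiation may hinder the next.

These cells will have been primed by the worm. After Heligmosomoides polygyrus infection, anti-CD3/CD28 cuts ST2+ frequency and number despite IL-33, for unknown reasons. I can only suspect that for Nippostrongylus, but if it holds, I would order extra mice to offset a loss of our own making.

I'll first split one pool between the planned recipe and uncoated wells with 100 U/mL IL-2 and 25 ng/mL IL-33, without IL-4 or anti-IFN-γ. A third arm, also uncoated, will add IL-25 and TSLP at 25 ng/mL each, as they help only jointly in H. polygyrus cultures. The best day-five count of GATA3+ST2+FOXP3− cells per donor will set the order.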